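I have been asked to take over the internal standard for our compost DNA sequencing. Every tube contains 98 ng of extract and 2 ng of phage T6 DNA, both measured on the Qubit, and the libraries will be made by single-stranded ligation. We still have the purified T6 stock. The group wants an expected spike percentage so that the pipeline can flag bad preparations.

My first thought is 2%, but what sort of DNA is this? T6 is a relative of T4 and also carries glucosylated hydroxymethylcytosine. Qubit seems to underestimate T4 about threefold, so our tubes could hold nearer 6 ng of spike.

Could the library lose the extra? I would expect drastic loss with multiple displacement amplification, but single-stranded ligation retains this kind of DNA reasonably well. My provisional target is therefore (3 × 2)/(3 × 2 + 98), or nearly 6%. Something around 4 to 7% would be unsurprising, and a flag centered on 2% could reject good libraries.

That 3 is borrowed from thin evidence on T4, and T6 is glucosylated differently, so I need my own factor. I will make sure the stock is free of RNA and nucleotides, then divide its absorbance concentration by its Qubit concentration. I will do likewise for clean lambda DNA. The T6 ratio divided by the lambda ratio replaces the 3 in my calculation. I will still label the target approximate, because absorbance is imperfect and ligation may lose some modified DNA.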